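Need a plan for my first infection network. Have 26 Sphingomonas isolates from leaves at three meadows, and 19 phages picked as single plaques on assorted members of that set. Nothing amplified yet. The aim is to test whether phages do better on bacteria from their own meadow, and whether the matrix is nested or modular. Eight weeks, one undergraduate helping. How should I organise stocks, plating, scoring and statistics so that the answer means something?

Measure all 494 pairs by dilution spotting, in three independent runs. Titres let you test local adaptation, and the same data reduce to a binary network.

1. In weeks 1 and 2, streak-purify and freeze the bacteria in 20% glycerol, and plaque-purify each phage twice more. Record source meadow, plant and isolation host. Pilot lawns on R2A with 0.4 to 0.5% top agar at about 25 °C, and screen for widely susceptible isolates. Sequence 16S, or genomes if affordable, to assess relatedness.
2. In week 3, make plate lysates on as few shared hosts as possible. The strain that last produced a phage can shift its range without mutation, possibly through DNA methylation, so using assorted isolation hosts could mimic local adaptation or modules. Where possible, grow a separate stock of each phage on a second host too. Filter, adjust to a common titre of at least 10^8 PFU/ml, refrigerate enough for the whole study and freeze a backup.
3. In weeks 4 to 6, run one replicate weekly from fresh cultures. Spot 3 µl of six tenfold dilutions spanning down to single plaques, using a multichannel pipette. Two square plates per isolate makes 52 per run. Include buffer spots, randomise positions and code the meadows. Your phages may show little host effect, so check by filling spare positions with second stocks, covering all three meadows.
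4. Photograph and count at two and four days. Score infection when plaques appear in at least two runs. Record clearing without plaques separately, since it may be nonproductive, and treat negatives as below detection.
5. Keep week 7 for full overlays of ambiguous pairs, plus the remaining second stocks if host mattered, and week 8 for analysis.

For local adaptation, fit a binomial mixed model with same versus different meadow, both source meadows and run as fixed effects, and phage, isolate, pair and the propagation host by isolate combination as random effects. Analyse log titres of successful infections similarly. Exclude each phage's isolation and propagation hosts, because those guaranteed positives can manufacture a home advantage. With only three meadows, show each separately and generalise cautiously.

For structure, calculate NODF and Barber's modularity using vegan and bipartite in R, with one stock per phage. Compare both with at least 1,000 null matrices preserving row and column totals, plus a looser probabilistic null, since fixed totals are conservative for nestedness. Check whether modules follow meadow, bacterial relatedness or propagation host, and repeat with apparent clones collapsed. See whether both conclusions survive swapping in the second stocks.

If time slips, drop the third run and retest disagreements before dropping isolates.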